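A rat with an injured spinal cord is placed on a turning rod and simply lets go. The stopwatch says zero, yet the animal may be able to do better. Staying on takes willingness as well as strength, so researchers should record attempts separately from times.

Microbiologists have their own false zero. A bacterial virus can reproduce in a strain yet leave no visible holes in a lawn of it, since holes require infection to spread repeatedly through the gel. Counting virus in liquid culture exposes the missed hosts.

Each test quietly asks for two accomplishments and gives no credit for one.

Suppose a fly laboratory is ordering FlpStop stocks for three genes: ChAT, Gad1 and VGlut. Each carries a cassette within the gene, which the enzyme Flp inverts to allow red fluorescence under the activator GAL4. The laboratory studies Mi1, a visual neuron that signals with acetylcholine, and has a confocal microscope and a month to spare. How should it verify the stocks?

Glowing red is another double accomplishment. The cassette must flip, as the rat must be able and the virus must reproduce, and the cell must then read it. Checking everything in Mi1 would make two good stocks look broken.

The ChAT insertion, in a gene for making acetylcholine, labels most Mi1 cells. Gad1 and VGlut serve other transmitters, and their insertions label none. The cell probably silences the reporter together with the unused gene, though the cassette might instead fail to flip there.

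The laboratory should therefore write down a prediction for each gene in Mi1, and order the pan-neuronal driver nSyb-GAL4 at the outset. With UAS-Flp, this should make each dark allele label its own pattern of neurons. Meanwhile, ChAT tests the Mi1 driver and Flp. If both controls glow, darkness in Mi1 is a valid result. Only if an allele stays dark with the broad driver too should its stock or cross come under suspicion.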